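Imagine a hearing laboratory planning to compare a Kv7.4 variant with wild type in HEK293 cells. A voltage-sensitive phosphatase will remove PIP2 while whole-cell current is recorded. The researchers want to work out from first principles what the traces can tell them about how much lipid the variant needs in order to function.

Each trace arises as lipid is consumed, leaves the channels, and lets them close. Its speed therefore mixes requirement with transition rates. These can disagree: Kv7.2 A337T and A337G channels in CHO cells need extra PIP2 yet shut down slowly. That isn't established for Kv7.4.

Two unknowns demand two measurements. For requirement, compare both channels' current densities at +40 mV with and without PIP5K, which raises PIP2. For speed, time decay and recovery. If the variant decays slowly, starts low and catches up, report increased need with a slower response, and withhold any affinity ranking.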